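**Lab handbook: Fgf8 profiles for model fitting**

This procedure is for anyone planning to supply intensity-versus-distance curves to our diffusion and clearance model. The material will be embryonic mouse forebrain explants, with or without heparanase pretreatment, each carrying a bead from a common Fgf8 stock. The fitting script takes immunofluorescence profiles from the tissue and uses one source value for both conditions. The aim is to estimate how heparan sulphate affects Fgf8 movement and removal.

A bead is a finite supply whose decline can depend on the surrounding tissue. After heparanase, expect about half the bead signal at four hours, with controls unchanged. A fit assuming one source value would load that loss onto the tissue parameters.

1. **Fix separate explants at one, two and four hours, with conditions in parallel.** Treated profiles run above control, then below, then near background, so one snapshot misleads.
2. **Stain together and keep one unsaturated exposure.** Bead intensities must be comparable.
3. **Quantify a thin band at the bead's outer edge, less background, before masking.** The mask conceals depletion.
4. **Compare conditions at each time.** Separation beyond the scatter across explants means a shared source value is wrong.
5. **Report depleted times separately.** Source and tissue effects are inseparable there, and dividing by final bead signal is not an established correction.
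6. **Keep each time's curves distinct.** Equal beads do not imply a steady state.

Submit only curves from times with matching beads for the comparison of tissue parameters.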